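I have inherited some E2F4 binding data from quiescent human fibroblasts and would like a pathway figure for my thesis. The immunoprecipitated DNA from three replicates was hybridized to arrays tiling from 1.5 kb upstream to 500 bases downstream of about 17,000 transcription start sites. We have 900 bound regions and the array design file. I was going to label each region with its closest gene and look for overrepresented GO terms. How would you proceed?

Go ahead with the closest gene. That rule becomes a concern when much of the measured binding is over 5 kb from a start site, where an enhancer may control a gene farther along the chromosome. Such data call for supported links from unpadded enhancers, with proximity filling all the gaps. Your probes reach only 1.5 kb from a start site, so every region you detected is promoter binding, and an enhancer map would reassign none of them.

1. Confirm that the regions, design file and gene annotation use the same genome build.
2. Label each region by its closest start site, and count each gene once.
3. Use the genes with usable probes on the array as your background.
4. Test each GO term with a one-sided Fisher's exact test. This is reasonable because the tiled windows are equally long, provided probe coverage per gene is similar.
5. Apply the Benjamini-Hochberg correction and plot terms with FDR below 0.05.

In the legend, describe these as processes enriched among genes with E2F4-bound promoters.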